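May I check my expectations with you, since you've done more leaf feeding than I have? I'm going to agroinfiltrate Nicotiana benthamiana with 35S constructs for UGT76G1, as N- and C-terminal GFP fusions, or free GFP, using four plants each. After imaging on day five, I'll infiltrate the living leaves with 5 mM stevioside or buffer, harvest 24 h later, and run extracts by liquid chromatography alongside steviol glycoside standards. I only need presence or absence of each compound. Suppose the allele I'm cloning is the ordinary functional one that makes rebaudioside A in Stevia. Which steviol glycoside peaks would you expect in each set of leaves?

Let's see, N. benthamiana makes no steviol glycosides, but living leaves supply UDP-glucose, so UGT76G1 can glucosylate the stevioside you feed. Could GFP inactivate it? Soluble plant glycosyltransferases generally tolerate terminal fusions, and you have both orientations. With strong expression and 24 hours of feeding, a tag would have to abolish nearly all activity to erase a peak, which seems unlikely. At 5 mM, some substrate should also be left over.

So I'd expect rebaudioside A plus residual stevioside in fed leaves with either fusion, stevioside alone in fed leaves with free GFP, and no steviol glycoside peaks in any buffer-infiltrated leaves.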